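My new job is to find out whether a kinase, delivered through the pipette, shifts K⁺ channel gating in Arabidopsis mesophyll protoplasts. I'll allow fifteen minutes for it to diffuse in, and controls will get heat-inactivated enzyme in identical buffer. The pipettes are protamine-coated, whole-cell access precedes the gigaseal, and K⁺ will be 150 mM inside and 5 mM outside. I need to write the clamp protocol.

Most people would ask first about effects of the enzyme's storage buffer, but the controls receive that too. I'm more interested in the long stretch when nothing is being measured. An incubation is easy to write down as empty time, although whatever is imposed during it acts far longer than any test does. A preparation can tolerate for a second what it can't bear for minutes.

During loading, I'll be imposing a voltage. By habit I'd pick about −70 mV, near K⁺ equilibrium. However, when these protoplasts open before a gigaseal exists, a negative hold often sets off an inward current that keeps increasing until the cell is lost. It would develop just as the kinase was arriving, so I might mistake it for activation, and then have no cell left for the gating curve. No mechanism is established, and the advice comes from a single laboratory, but my conditions match theirs well enough to start there.

I'll set 0 mV before contact, since I can't time the break-in, and keep it for the whole loading period. The holding current usually falls to a steady level within ten minutes, which fits inside my fifteen. After checking access and input resistance with small steps, I'll run one-second commands from +120 to −160 mV, each followed by a 30 ms ramp to read conductance. The K⁺ channels will be largely open at the hold, so I'll fit the background instead of subtracting leak. Between sweeps, both groups go back to 0 mV for 20–30 seconds.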